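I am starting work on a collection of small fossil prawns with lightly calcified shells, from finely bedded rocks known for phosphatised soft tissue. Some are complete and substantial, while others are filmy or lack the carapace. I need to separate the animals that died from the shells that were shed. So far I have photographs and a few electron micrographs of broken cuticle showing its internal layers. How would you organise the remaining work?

Sort whole specimens by whether they contain muscle, and use selective carapace loss as support. Although laminated endocuticle is taken to suggest a carcass in lobsters, prawn moults can keep it down to the fine inner layers. Evidence on how often is sparse, so trust no cuticle feature until you have tested it on independently sorted specimens.

1. Confirm that comparable prawns from the same beds routinely retain muscle. This matters most, because otherwise emptiness cannot indicate moulting.

2. Look over each body with visible and 365 nm illumination. Expect both muscle and shell to luminesce.

3. Where you see no muscle, collect emission spectra at several roughly one-square-millimetre spots through a 410 nm long-pass filter. Scale each to its maximum and match it against both tissues from your deposit.

4. Note carapaces missing from an articulated sternum, limbs and pleon. This favours moulting given quiet water and rapid covering.

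5. Assign bodies with muscle to "carcass", well-exposed bodies verified to lack it to "moult", and the remainder to "indeterminate", recording your reasons.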